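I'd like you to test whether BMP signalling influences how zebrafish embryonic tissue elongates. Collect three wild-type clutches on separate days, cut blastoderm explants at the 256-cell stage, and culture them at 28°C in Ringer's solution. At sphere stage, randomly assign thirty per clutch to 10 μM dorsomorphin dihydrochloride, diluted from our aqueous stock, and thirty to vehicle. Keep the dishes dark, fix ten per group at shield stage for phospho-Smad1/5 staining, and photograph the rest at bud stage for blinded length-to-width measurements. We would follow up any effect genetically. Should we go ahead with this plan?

My main worry is that dorsomorphin is not a clean BMP inhibitor. It also inhibits AMPK and VEGF receptors, and at 10 μM it could touch the related receptors for Nodal, which these explants need to elongate. Shorter explants might therefore reflect an off-target action or poor health. That would matter if the drug were our final evidence, but any effect will be tested genetically, so a second inhibitor would add work without changing our next step.

A false negative would be more costly, because nobody would follow it up. Could the drug arrive too late or fail to penetrate? Sphere stage comes about two hours before shield and well before extension, and the explants are small, so I expect adequate exposure. I can't be certain, but the phospho-Smad1/5 staining tests exactly this, showing whether controls have BMP activity and whether treatment lowers it. Darkness protects the compound, and the water-soluble salt removes concern about DMSO and lessens the risk of precipitation.

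I also wonder whether the controls will elongate enough to compare. Blastoderms cut at the 256-cell stage should retain the marginal cells that initiate Nodal signalling, unlike isolated animal caps, and their own reserves should carry them to bud stage in Ringer's. Cutting and clutch quality will vary, but randomizing within each clutch after healing spreads that variation across both groups. Twenty measured explants per group on each of three days, scored blind, should reveal a substantial effect, although a subtle one could escape us.

I would go ahead as written, comparing length-to-width ratios within clutches and reading the result alongside the staining.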